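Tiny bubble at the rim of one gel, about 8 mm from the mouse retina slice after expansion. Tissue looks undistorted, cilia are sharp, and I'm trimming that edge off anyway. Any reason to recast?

No, keep the gel. A tiny rim bubble only disturbs polymerization in its immediate surroundings, and 8 mm after expansion is about 2 mm in the original gel at 4x, which is ample clearance. Undistorted tissue and sharp cilia are the checks that matter.

If you calculate the expansion factor from the gel diameter, measure it before trimming, along a line that avoids the bubble. Then cut straight down with a fresh blade, leaving a few millimeters around the slice. An asymmetric corner will help you keep track of which side the tissue is on when you mount it.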